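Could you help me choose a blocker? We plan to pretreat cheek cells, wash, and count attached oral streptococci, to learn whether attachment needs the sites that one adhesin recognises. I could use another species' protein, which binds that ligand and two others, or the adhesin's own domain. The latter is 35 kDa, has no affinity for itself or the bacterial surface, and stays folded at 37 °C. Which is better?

Coating a target with part of the very protein that the bacteria display does give me pause. If it associates with its own kind, it may mask host sites while supplying new ones. That is the suggested reason why the staphylococcal FnBPB domain can produce clumps and leave adherence unchanged.

For that to happen, though, the bound protein must be able to hold a bacterium. Yours binds neither itself nor the bacteria, so it can't form a bridge.

Use the adhesin's own domain. It covers precisely the sites you're asking about, whereas inhibition by the other protein could reflect any of three ligands. Compare it with buffer and an equimolar nonbinding domain, and read the counts as usual.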